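## Poor growth can hide opposite feeding responses

Aphids grow poorly on virus-infected Arabidopsis for different reasons in normal and silencing-deficient plants. On normal plants carrying intact virus, they ingest less phloem sap and recover on healthy hosts, indicating deterrence. On mutants carrying the same virus, they feed as much or more and fail to recover, suggesting toxicity.

This matters when you use the mutant to equalize titers of intact virus and virus lacking its silencing suppressor. Both reduce growth there, but only the deletion virus deters feeding. Weighing alone hides this difference, so also measure feeding and recovery.

The comparison between hosts is not like-for-like. Each is judged against its own controls, so batch differences could contribute. The deletion also shortens an overlapping protein, although the shortened form still reduces aphid growth.

Possibly, the suppressor has fewer small RNAs to bind in the mutant and inhibits a host protein instead, triggering toxicity. Alternatively, aphids may swallow more of a toxin whose intake deterrence normally limits.

## Separate the mechanisms

If you use any titer-equalizing host to explain normal infection, first compare aphid recovery from mock and intact-virus plants of both genotypes in one batch. Different recovery means that intact virus in the mutant does not represent normal infection, while matching recovery needs confirmation with feeding recordings.

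For a workable growth assay, weigh at least 24 one-day-old nymphs per treatment before and after five days of feeding. Relative growth rate is (ln final weight − ln initial weight)/days. Move all groups to healthy wild-type plants, then compare subsequent growth rates with those of transferred mock controls from the same genotype.

Record electrical penetration graphs for 12 hours from about 15 adults per treatment. Compare phloem ingestion time with mocks, overall and in each half, because differences can emerge late. Recovery alone does not establish deterrence, since aphids on plants expressing only the suppressor feed as much or more, grow poorly and still recover.

A deletion virus that reproduces normal deterrence shows that the gene is unnecessary as a trigger in that host. Test a candidate deterrent by measuring it and using plants deficient in it. Plants expressing viral proteins help with attribution, but include truncated forms and pairs, since one protein may mask another's effect.

## How far it holds

The switch occurs with Myzus persicae clone US1L and cucumber mosaic virus Fny, whose suppressor is 2b, in dcl2/4 versus Col-0 Arabidopsis. Not every strain or host reduces aphid growth. Check before extending this to other systems or to transmission. Weighing alone remains right when only net growth matters.

## What to do by default

Run mock, intact and deletion treatments in both genotypes together, and verify titers. Measure growth, feeding and recovery, then judge each mechanism against intact virus in the normal host.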